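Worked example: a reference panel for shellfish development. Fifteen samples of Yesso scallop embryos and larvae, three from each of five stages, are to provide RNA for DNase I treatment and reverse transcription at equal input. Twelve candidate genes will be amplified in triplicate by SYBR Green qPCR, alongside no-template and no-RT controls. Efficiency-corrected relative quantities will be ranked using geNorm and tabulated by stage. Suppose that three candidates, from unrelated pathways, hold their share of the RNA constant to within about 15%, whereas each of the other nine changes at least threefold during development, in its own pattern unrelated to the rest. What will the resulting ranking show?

With equal RNA going into each reaction, a transcript that holds a constant share of that RNA should give a nearly constant quantity, however much the RNA per embryo changes. Losses during DNase treatment and differences in reverse transcription yield mostly affect all the genes in a sample together. They can show up in your table by stage, but they cancel in geNorm, which works on ratios between genes. Your controls check for residual DNA and reagent contamination, and efficiency correction puts the assays on comparable scales.

The main thing to ask is whether the ranking could reflect the algorithm more than the genes. geNorm rewards pairs whose ratio stays constant, so genes that rise and fall together can beat ones that are truly steady. For that to happen here, two variable genes would have to track each other about as closely as the steady ones do. Two genes each held within 15% should have a standard deviation in their log2 ratio of roughly 0.2, perhaps 0.3 with technical noise. A gene changing threefold across five stages contributes roughly 0.5 or more by itself, and pairing it with an unrelated pattern generally increases that. A chance match is possible with only five stages, but the distinct patterns you describe leave little room for one. With a gap this wide, NormFinder or a simple ranking by variation should select the same trio.

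The ranking should therefore place the three steady genes at the top. The nine others will be eliminated first, broadly from the most variable down, leaving an average M of roughly 0.2 to 0.3 for the final three. Their internal order will mean little, and geNorm cannot separate the last two. Their quantities will be nearly flat across stages, and their geometric mean will be a suitable normaliser for this developmental series.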